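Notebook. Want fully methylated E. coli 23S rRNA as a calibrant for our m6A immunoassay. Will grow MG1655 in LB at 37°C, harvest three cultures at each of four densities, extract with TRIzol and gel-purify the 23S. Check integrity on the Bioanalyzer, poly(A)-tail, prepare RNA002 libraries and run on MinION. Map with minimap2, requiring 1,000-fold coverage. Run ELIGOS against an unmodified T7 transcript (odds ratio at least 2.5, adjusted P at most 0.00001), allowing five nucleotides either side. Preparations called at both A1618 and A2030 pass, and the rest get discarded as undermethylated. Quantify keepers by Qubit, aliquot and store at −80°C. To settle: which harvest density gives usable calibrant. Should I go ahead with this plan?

What we need from this calibrant is a known amount of m6A, ideally two residues in roughly 2,900 nucleotides, so we should check whether each step preserves or measures that.

TRIzol and gel purification should leave m6A intact. The gel also removes 16S rRNA, whose dimethyladenosines could cross-react with the antibody. Poly(A) tailing adds unmethylated mass that Qubit would count, but this is harmless provided only the sequencing portion is tailed, as I assume. The five-nucleotide window could borrow signal from neighbouring modifications, but the other known ones lie well outside both windows.

The trouble is how the pore and basecaller respond to this particular methyl group. ELIGOS looks for excess basecalling errors relative to the unmodified transcript. With RNA002, m6A often disturbs the signal only slightly, and the effect depends heavily on sequence context. A fully methylated site can therefore miss an odds ratio of 2.5. Deep coverage shrinks the P value without enlarging that effect, and requiring both sites lets the weaker one decide. The T7 transcript tells us the background error, but not whether complete methylation would be detectable.

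Meanwhile, RlmF and RlmJ should methylate these sites almost completely in healthy MG1655. We could therefore discard good RNA at every density, or choose a density because its runs happened to cross the threshold. A pass would not establish full methylation either, since a partly modified population can also be called.

I would not go ahead with this acceptance test. Replace it with quantitative nucleoside LC-MS/MS on untailed, purified 23S, using standards that separate m6A from its isomer m2A, which this RNA also contains. Accept preparations near two m6A per molecule, assign the measured value to the calibrant, and choose the density from those results. I am confident the present rule risks misclassifying preparations, and moderately confident that several densities will prove usable.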